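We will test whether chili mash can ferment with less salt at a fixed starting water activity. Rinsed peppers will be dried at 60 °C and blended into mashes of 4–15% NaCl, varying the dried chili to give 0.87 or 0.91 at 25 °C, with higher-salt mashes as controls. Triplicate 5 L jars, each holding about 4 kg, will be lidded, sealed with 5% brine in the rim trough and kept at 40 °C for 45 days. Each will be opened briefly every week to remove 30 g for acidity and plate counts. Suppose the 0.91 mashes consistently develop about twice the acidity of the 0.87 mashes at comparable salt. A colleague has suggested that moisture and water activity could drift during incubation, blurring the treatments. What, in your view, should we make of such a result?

Your colleague's concern is best judged by how much water would have to move. Each jar holds very roughly 1.5 to 2.5 kg of water, and closing a gap of 0.04 in water activity would take a gain or loss of several hundred grams. A litre or so of saturated headspace at 40 °C holds only about 0.05 g, so weekly opening loses very little. The trough brine, at about 0.97, will tend to donate vapour, but transfer through the narrow rim gap should be slight, provided liquid isn't drawn in. Sampling removes only about 5% of the mash and hardly changes its composition.

Fermentation and incubation temperature could also shift water activity, perhaps by roughly 0.01. However, splitting sugars into smaller molecules would have to lower it by several times that to erase the gap. Any convergence would also tend to shrink the acidity difference, so it would not explain a consistent doubling.

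You are setting water activity with dried chili, so the 0.87 mashes also contain more sugar, native acid and capsaicinoids. Comparing the rise in titratable acidity from day zero handles the native acid, and extra sugar should favour acid production. Chili inhibitors might contribute, but 0.87 is already severely restrictive for most lactic acid bacteria.

I would take the result at face value: at comparable salt, the 0.91 formulations support substantially more acid production, most likely because water is more available. Keep the troughs topped up and measure final water activity to document the separation, but drift is no reason to discount the finding.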